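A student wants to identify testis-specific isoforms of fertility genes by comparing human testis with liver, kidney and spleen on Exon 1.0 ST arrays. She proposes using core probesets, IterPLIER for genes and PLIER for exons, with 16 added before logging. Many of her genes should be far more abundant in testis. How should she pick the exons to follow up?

She should summarize both genes and exons with RMA and work from its log2 output without an offset.

Question 1. What would her original proposal produce?

It would yield a misleading excess of testis-skipped exons in her fertility genes. With that pipeline, around nine in ten significant exons in up-regulated genes are called skipped, while around nineteen in twenty in down-regulated genes are called included. Moving from p < 0.05 to p < 0.001 leaves the imbalance in place.

Question 2. How can she tell that the new analysis is free of this artifact?

She subtracts gene log2 change from exon log2 change, then correlates the result with gene change across exons. The coefficient should lie within about 0.1 of zero, whatever its p-value. Skipped and included calls should split between roughly 30:70 and 70:30 in both up-regulated and down-regulated genes.

Question 3. Does passing establish a testis-specific isoform?

No, because the check concerns the list as a whole. She should take her best RMA candidates to RT-PCR in all four tissues.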